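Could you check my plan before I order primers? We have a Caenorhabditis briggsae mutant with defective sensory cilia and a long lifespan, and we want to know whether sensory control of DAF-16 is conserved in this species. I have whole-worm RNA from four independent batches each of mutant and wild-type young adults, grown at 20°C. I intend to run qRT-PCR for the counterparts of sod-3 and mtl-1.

Order primers for DAF-16-repressed genes too. In C. elegans, daf-10 cilia mutants largely need daf-16 for their longevity, yet young adults induce neither of your reporters. Their DAF-16-like signature consists mainly of lowered repressed targets, so your plan could suggest a species difference where none exists.

1. Look for counterparts of dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, checking orthology carefully. Add sodh-1 as a tentative induced marker.
2. Normalize to several reference genes and calculate log2 fold change as −ΔΔCt. Average repressed and induced targets separately. A coherent fall in the former is consistent with activation even if the latter stay flat.
3. Keep bacterial conditions identical, because many of these genes respond to pathogens.
4. Measure the cilia mutation's effect in daf-16 null and daf-12 null backgrounds, comparing each double mutant with its single null. Claim DAF-16 dependence only if the effect shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

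These markers come mainly from one C. elegans allele at one age and may not transfer. If they are flat, profile genome-wide.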